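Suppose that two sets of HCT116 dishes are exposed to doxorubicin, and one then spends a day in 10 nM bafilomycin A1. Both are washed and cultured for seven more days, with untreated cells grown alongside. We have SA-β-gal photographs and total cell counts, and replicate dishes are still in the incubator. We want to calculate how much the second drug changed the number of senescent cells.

First remove SA-β-gal from the definition of senescence. The reason follows from how a blue cell arises.

Let N be cells per dish, s the senescent fraction, and d the probability that a senescent cell stains. Ignoring background, the blue count is B = N × s × d. Comparing B between arms measures senescence only if d is equal. Staining depends on lysosomal function, however, and bafilomycin can hold d near zero a week after washout. Any score requiring blue color inherits that factor.

We therefore estimate s independently. After 24 hours of EdU labeling, let s be the fraction that is EdU-negative and exceeds the untreated 95th percentiles for size and p21. Compare N × s.

Damaged cells often replicate DNA without dividing, which supplies a second estimate. Using propidium iodide and RNase, calculate f = singlets above 4C ÷ all intact singlets. Report N × f too, because delayed diploid regrowth shrinks the denominator. This proxy misses arrest at 2C or 4C.

Evidence across cell lines is thin, so verify that s roughly matches the blue fraction without bafilomycin.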